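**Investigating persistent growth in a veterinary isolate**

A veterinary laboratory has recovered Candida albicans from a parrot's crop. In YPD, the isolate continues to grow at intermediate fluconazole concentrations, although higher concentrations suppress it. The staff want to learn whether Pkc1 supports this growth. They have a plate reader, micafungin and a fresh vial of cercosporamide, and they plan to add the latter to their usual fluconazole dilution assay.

Go ahead with cercosporamide, whose relative selectivity makes it a good choice here. The time to replace it is when the antifungal is terbinafine. In that combination it can miss a real dependence on Pkc1 and has been reported to protect hypersensitive mutants, so staurosporine is preferred. Both antifungals act on ergosterol synthesis, but compatibility belongs to the particular pair of compounds. This laboratory is testing fluconazole, an established partner for cercosporamide.

Begin by growing the isolate in twofold dilutions of cercosporamide alone. Select the highest concentration that retains about 90% of untreated growth, so that the inhibitor contributes little toxicity of its own.

Next, prepare two identical fluconazole gradients in YPD, adding the chosen dose to one and an equal amount of solvent to the other. The range should run from concentrations that inhibit growth by less than half to those that suppress it. Include medium blanks and fluconazole-free wells for both conditions. Inoculate equally, incubate at 30°C for 48 hours, and record OD600.

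Calculate relative growth as (reading − blank)/(matching fluconazole-free reading − blank). For each gradient, find the MIC80, the lowest concentration at which this ratio is 0.2 or less. A lower MIC80 with cercosporamide supports a contribution from Pkc1. Agreement with staurosporine would add weight, while firm attribution in this isolate requires genetic confirmation.

If nothing shifts, make the routine checks before accepting the result. Confirm that the stock is active by showing that it enhances micafungin. Then inspect the inhibitory fluconazole concentrations for better growth with cercosporamide, and test for rescue of a hypersensitive strain if one is available. Either finding would justify changing inhibitors. Otherwise, the negative may well be real, since isolates that overexpress the Cdr1 efflux pump, for example, can keep much of their fluconazole resistance when Pkc1 is inhibited. Revisit dose and compatibility whenever the medium or species changes.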